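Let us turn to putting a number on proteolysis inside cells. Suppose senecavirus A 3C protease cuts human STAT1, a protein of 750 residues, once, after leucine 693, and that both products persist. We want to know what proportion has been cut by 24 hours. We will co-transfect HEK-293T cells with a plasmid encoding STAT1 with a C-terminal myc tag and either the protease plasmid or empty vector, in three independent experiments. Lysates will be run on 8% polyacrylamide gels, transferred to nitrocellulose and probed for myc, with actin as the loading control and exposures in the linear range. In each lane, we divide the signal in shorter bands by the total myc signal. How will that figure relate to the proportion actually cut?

Our figure will greatly underestimate the proportion cut, and will probably be near zero even if most of the STAT1 has been cleaved.

We need to ask which product keeps the tag and whether we can see it. Cutting after residue 693 gives an N-terminal fragment of roughly 80 kDa, which has no myc and is invisible to our antibody. The tag stays on the last 57 residues, a piece of only about 8 kDa including myc. An ordinary 8% gel resolves little below roughly 25–30 kDa, so this peptide will travel with the dye front or run off the bottom. Any that remains is liable to pass through the nitrocellulose during transfer. Both products persist in the cells, but neither gives us a measurable shorter band.

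We may see the full-length band weaken relative to actin and the empty-vector control. However, we cannot equate that loss with cleavage, because 3C proteases can also reduce expression from a co-transfected plasmid. Replicates and linear exposures will not recover the missing signal.

We should instead put the tag on the N-terminus. Intact STAT1 and the large fragment will then each carry one tag and differ by about 7 kDa, which a well-run 8% gel can resolve. Because they should transfer similarly, we can divide the fragment signal by the sum of the two bands to estimate the proportion cut at 24 hours.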